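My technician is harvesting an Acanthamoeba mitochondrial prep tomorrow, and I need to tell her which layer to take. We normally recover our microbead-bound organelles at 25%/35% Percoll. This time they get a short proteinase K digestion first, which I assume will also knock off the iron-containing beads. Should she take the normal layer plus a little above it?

Have her look lower, at 35%/50%, with 2 mL of isotonic 50% Percoll underneath to catch the band. Beads do not determine which interface these mitochondria reach. Digestion can make them sink while still intact, probably by releasing attached buoyant membranes, so collecting higher could miss them. She should spin an undigested portion in parallel, draw about 2 mL from each interface through the tube wall, and keep the fractions separate for marker and integrity checks. This expectation rests on one strain, so let those results decide.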